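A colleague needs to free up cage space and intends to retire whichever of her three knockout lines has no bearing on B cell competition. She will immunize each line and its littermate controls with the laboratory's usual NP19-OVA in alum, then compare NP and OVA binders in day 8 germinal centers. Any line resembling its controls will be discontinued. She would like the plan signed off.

Nineteen haptens per OVA is the detail that matters. That loading holds OVA binders below roughly 2% of the germinal center, so a line that intensifies dominance can pass for normal and be retired by mistake.

She should first stain for both specificities in a few immunized wild-type mice. If her lot supports plenty of each, the screen can proceed. If OVA binders are scarce, she should compare NP:OVA ratios between genotypes using NP9-OVA, which favors NP, and NP3-OVA, which favors OVA. All three lines stay until that is resolved.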